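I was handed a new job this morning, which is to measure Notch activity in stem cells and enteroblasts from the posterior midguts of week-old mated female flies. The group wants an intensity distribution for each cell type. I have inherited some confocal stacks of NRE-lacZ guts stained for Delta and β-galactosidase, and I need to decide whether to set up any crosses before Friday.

What would my stem cell histogram contain? It would be mostly noise, because NRE-lacZ misses their low baseline activity, and longer exposures are unlikely to help. So I do need crosses, using E(spl)mβ-lacZ. That should give me faint stem cells beside much brighter enteroblasts. Since both express it, I will tell them apart by Delta, then subtract the matching reporter-free median from each cell's mean. I also need adult-restricted Notch RNAi, with temperature and reporter dosage matched. I will believe the faint signal reflects Notch if knockdown takes it to about background.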